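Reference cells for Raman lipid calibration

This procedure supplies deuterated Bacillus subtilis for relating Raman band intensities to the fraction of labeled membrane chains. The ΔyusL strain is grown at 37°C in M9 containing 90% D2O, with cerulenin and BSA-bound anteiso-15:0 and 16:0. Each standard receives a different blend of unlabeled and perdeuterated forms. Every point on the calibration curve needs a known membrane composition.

1. Adapt untreated cells through 0%, 50% and 90% D2O by 1:100 transfers, so they tolerate heavy water before feeding begins.

2. Titrate each cerulenin lot, freshly dissolved, around 50 µg/mL, since the effective dose reportedly varies. It must halt growth yet permit fatty acid rescue.

3. Allow five to eight 1:20 feeding passages, each grown to OD600 0.8–1.0. That is the reported requirement for native chain clearance and adaptation combined. Stopping at two, because dilution predicts 0.25% carryover, risks an unready standard.

4. Maintain a cerulenin flask without fatty acids to confirm inhibition. Growth there means retitrating and restarting.

5. Run GC/MS on the starter and all passages, and log regrowth times. These measurements decide the harvest, because even a clear control flask can conceal slight synthesis. If native chains persist, keep going and test a medium-plus-BSA blank.

6. Collect each standard when unsupplied native chains fall below your preset tolerance and growth has stabilized. Membrane shares differ from feed shares, so plot its Raman signal against the labeling measured in that harvest.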